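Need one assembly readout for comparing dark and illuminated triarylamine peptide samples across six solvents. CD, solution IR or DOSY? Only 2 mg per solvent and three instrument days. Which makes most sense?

I'd choose CD, provided your solvents transmit across the triarylamine absorption, usually around 300 to 350 nm. It needs little material, reports on chiral packing and tolerates the radicals that light may generate.

Start at about 0.5 mg/mL in a stoppered 1 mm quartz cell, aiming for absorbance below about 1. Split each stock into dark and illuminated portions, keeping concentration, temperature and light dose constant. Spend day one setting conditions, day two on all six pairs and day three on repeats.

Record absorbance alongside CD and compare their ratio, since oxidation changes the chromophore itself. Scan a dark sample twice to check that the beam isn't triggering assembly, and rotate the cell to check for fibre alignment artefacts. Loss of normalised signal on dilution or warming supports assembly, although a flat spectrum doesn't exclude it.

IR is better if the solvents block the UV or hydrogen bonding is your main question, but needs several millimolar and clear amide windows. After photo-oxidation, likeliest in chlorinated solvents, free N–H loss gives only an upper bound on bonding, because each radical can apparently shift several molecules' amide bands. Amides far from the core may be less affected, but look for growth of the ordinary bonded bands and confirm by scattering. I'd reserve DOSY for small, radical-free aggregates, because large fibres and radicals both broaden away the signals.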